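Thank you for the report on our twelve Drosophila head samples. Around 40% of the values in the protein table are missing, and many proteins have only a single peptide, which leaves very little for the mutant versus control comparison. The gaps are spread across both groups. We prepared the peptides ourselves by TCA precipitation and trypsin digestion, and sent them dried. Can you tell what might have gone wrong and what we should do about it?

The most likely cause is that too little peptide reached the instrument, because small TCA pellets are easily lost and redissolve poorly. Gaps in both groups suggest a technical problem, although 40% missing is not unusual for data-dependent acquisition.

The next candidate is incomplete digestion, since leftover acid inhibits trypsin. Contamination by eye pigment or detergent could also suppress the signal.

The existing data should separate these. Weak chromatograms with normal cleavage indicate low recovery, while missed cleavages above roughly 25 to 30% indicate poor digestion. Strong peaks with few identifications suggest contamination, especially ladders spaced 44 Da apart, and call for further cleanup.

Before remaking anything, ask us about reanalysis with match between runs, or reinjecting leftover peptide by data-independent acquisition (DIA). Compare proteins measured in at least four of six samples in each group, assuming equal groups, and list those consistently absent from one genotype separately. Avoid imputing all the gaps.

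If the signal is weak throughout, prepare fresh samples. Homogenise 20 to 30 heads in 5% SDS, measure protein by BCA, and reduce and alkylate 30 µg. Clean up by S-Trap or SP3, then digest overnight with 1:25 trypsin/Lys-C. If you keep TCA, wash twice with cold acetone, dry only briefly, dissolve in 8 M urea, and dilute below 2 M at pH 8 for digestion. Send two trial samples with measured peptide concentrations first.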